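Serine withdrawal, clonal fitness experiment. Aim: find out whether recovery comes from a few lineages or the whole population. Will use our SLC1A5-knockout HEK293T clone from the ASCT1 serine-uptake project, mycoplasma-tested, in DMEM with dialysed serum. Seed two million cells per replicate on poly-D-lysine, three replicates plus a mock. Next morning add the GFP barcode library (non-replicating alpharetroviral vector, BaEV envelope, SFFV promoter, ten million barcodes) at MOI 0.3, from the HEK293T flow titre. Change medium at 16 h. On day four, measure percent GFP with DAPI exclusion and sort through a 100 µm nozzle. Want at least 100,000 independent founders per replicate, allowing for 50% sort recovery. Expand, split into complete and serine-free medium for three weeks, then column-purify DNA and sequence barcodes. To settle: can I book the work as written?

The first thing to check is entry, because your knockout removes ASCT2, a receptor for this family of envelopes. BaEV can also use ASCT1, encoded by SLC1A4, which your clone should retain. Does that make the two receptors interchangeable? Your dose assumes so, and it looks safe because ASCT1 is a recognised receptor and the titre comes from the same cell line. Yet those cells had ASCT2, and a titre mostly reflects the best receptor available. MOI 0.3 should give about 260,000 founders after sorting, so you can absorb only about a threefold loss.

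Reasoning cannot supply the actual loss. It has been found experimentally with this envelope that human ASCT1 alone gives something like a thousandfold lower titre, although the evidence is thin and clones vary. That would leave hundreds of founders at most, and neither spinoculation nor a modest dose increase would close the gap.

Do not book it yet. Have the library packaged with VSV-G, which enters independently of ASCT2. Then run a small dilution series on your knockout clone, read GFP on day four, and set MOI 0.3 from that titre.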